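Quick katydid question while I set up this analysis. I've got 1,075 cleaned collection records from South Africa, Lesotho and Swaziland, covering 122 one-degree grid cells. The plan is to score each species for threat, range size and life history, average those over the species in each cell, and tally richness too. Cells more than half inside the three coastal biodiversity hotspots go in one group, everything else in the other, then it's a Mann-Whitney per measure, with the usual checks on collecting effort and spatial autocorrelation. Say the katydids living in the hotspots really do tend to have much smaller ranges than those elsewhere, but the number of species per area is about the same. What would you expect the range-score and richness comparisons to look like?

Grid-cell richness and averaged species scores come largely from well-recorded groups such as birds, plants and dragonflies. They rely on reasonably representative cell lists and known ranges. These katydids average only about nine records per cell, so most lists will be incomplete. A mean tolerates that fairly well, because a handful of species gives a noisy but useful estimate of their typical range, although missed rarities will soften the contrast. A tally is more vulnerable, since it cannot exceed the number of records. Heavier coastal collecting could therefore produce an apparent richness excess, but the planned effort checks address exactly that.

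The method also assumes that cells are small relative to the regions compared. These are roughly 100 km across, so some will straddle hotspot boundaries, and the 50% cutoff will put some hotspot fauna in the other group. However, mixing areas of similar species density should produce little richness difference, with any gain from overlapping faunas falling on both sides of the cutoff. Mixing will dilute the range contrast, but erasing a large difference would require the two groups to sample much the same fauna. That is unlikely when one is mostly hotspot and the other includes the broad interior.

Finally, widespread species contribute the same score to many cells, so the means are less independent than Mann-Whitney assumes. This can make the p-value too small, which shuffling scores among species would check, but it does not reverse a real difference.

The expected result is a clear shift towards smaller mean ranges in hotspot cells, meaning higher scores if restriction scores high, with some overlap because widespread species occur in both groups. Richness should overlap broadly, probably with no significant difference once effort is accounted for. The two results are compatible, because narrow-ranged species can replace one another from cell to cell without any one cell holding more of them.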